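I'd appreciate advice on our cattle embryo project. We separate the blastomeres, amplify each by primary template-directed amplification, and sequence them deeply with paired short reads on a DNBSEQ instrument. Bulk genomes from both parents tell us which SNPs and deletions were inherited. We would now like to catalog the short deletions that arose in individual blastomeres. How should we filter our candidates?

The customary filter demands perfect linkage to a heterozygous SNP, but it discards real deletions because short-read misalignment makes some supporting reads resemble reference. Instead, require two deletion reads, allowing one exception on their haplotype and no deletion reads opposite.

For each blastomere, fit nonnegative k1 + k2·exp(−k3(c−2)) to the ratio of candidates with c supporting reads to sites with c phaseable reads. Take the smallest threshold where, summing upward, the decaying term is below a tenth of the total. Exclude failed or flat fits.

This tolerance is unproven for your chemistry, so compare recovery of inherited heterozygous deletions with zero and one exception.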